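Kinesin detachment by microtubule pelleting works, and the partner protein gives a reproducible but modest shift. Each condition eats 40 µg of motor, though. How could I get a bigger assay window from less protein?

Scale the assay down and read it by quantitative western or fluorescence. Try 50 µL reactions with 50 to 100 nM motor, which is under 1 µg each, and 0.5 to 1 µM taxol-stabilized microtubules. Use low-binding tubes and about 0.2 mg/mL casein or BSA to limit losses, and quantify both supernatant and pellet.

The window depends mostly on where you sit on the binding curve, because excess microtubules recapture detached motor. Titrate microtubules, then salt, until about 70% of the motor pellets without partner, and then titrate the partner up to saturation. Keep the nucleotide defined, with a regenerating system if you use ATP.

Dead motor also compresses the shift by binding irreversibly. Remove it first by pelleting the stock with microtubules in ATP and raised salt, keeping the supernatant. Controls with AMPPNP and without microtubules will show the maximum binding and background pelleting.

If the partner mainly speeds detachment, pelleting may always understate it, since it reports steady-state occupancy. In that case, I'd move to single-molecule TIRF, which needs only nanograms of labelled motor per chamber and gives dwell times and landing rates separately. Without a suitable microscope, bind motor to biotinylated microtubules on magnetic beads, wash, add partner and follow release over time. That works best in nucleotide states where detachment takes minutes.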